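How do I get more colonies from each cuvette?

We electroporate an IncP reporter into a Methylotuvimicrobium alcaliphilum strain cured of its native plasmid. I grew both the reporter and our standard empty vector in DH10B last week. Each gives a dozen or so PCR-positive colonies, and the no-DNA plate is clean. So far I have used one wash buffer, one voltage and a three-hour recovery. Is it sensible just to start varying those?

Your plasmids came from DH10B, which is Dam⁺ Dcm⁺, so yes, go ahead. The time to postpone optimization in this species is when DNA comes from a host lacking Dcm, such as BL21, or lacking both methylases, such as JM110. Such DNA can give no colonies and should be remade first. Yours already has the recommended marks. The native plasmid can apparently hinder IncP vectors too, even in matings, but your recipient no longer carries it.

Since the reporter performs like the empty vector, there is also little reason to suspect the insert. Ordinary optimization is the right next move.

1. Set aside enough of one DH10B preparation for the whole series, and use the same DNA mass and cell density in every cuvette.
2. Include the empty vector and a no-DNA sample in each session. Keep your present conditions as the baseline.
3. Test recovery first, because you can divide one pulsed culture among several time points. Compare three hours, overnight and a longer period, all without antibiotic. Overnight is only a reasonable guess, and cell division during long recoveries can inflate counts.
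4. Try voltages above and below your current setting with the same cuvette gap. Plate dilutions without antibiotic to see how many cells each pulse kills.
5. Split one harvest between candidate wash buffers, and note any arcing.
6. Express each result as colonies / (micrograms of DNA × fraction plated). If you use 0.2 micrograms and plate a quarter, divide the count by 0.05.
7. Repeat the comparisons on about three separate days, and continue confirming representative colonies by PCR.

Adopt the combination that does consistently well, since counts as small as yours fluctuate considerably by chance. Judge progress against your own baseline, because settings developed for another derivative of this species may perform differently in yours.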